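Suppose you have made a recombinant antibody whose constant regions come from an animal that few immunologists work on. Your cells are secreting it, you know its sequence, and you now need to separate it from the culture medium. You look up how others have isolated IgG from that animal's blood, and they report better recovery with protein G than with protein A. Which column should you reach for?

Ask first what they loaded. Blood supplies a mixture of subclasses, whose preferences may differ from that of your one molecule. Remember the flying fox: its serum IgG prefers protein G, yet recombinant black flying fox IgG1 purifies on protein A too. So identify your subclass and look for binding information specific to it. If there is none, align your Fc with human IgG1 and examine each resin's contact residues at the CH2–CH3 junction. A largely conserved footprint earns that resin a try. Confirm capture by following heavy chain through load, flow-through and eluate.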